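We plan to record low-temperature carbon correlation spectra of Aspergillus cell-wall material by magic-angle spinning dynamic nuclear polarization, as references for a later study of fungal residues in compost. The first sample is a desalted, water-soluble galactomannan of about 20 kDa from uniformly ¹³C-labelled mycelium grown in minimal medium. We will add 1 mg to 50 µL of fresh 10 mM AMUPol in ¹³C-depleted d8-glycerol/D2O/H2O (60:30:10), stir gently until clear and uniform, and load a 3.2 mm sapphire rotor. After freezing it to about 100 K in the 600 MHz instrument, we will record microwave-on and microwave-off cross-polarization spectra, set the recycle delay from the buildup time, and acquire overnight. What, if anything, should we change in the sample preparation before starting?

The sample is a soluble, desalted galactomannan, and 1 mg in 50 µL gives 20 mg/mL, or roughly 1 mM chains. A rotor taking around half that volume will hold about half a milligram of uniformly labelled sugar, which should be ample for overnight carbon correlations with polarization enhancement.

Intact cell walls often need extended mixing to bring radical into an insoluble network. This material dissolves, so a clear, uniform solution should already place the chains among the AMUPol molecules, within easy reach of proton spin diffusion. Grinding or prolonged soaking would add nothing. The glycerol fraction should form a glass on cooling, making segregation by ice crystals unlikely.

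Compared with the solvent mixture alone, the sample adds roughly one molar of protons to about eleven, too little to upset the intended deuteration. Fungal material can carry reductants that destroy nitroxides, or metals that speed relaxation, but a desalted polysaccharide from minimal medium gives little reason to expect either. Glycerol carbons overlap the carbohydrate region, yet the glycerol is depleted and the polymer enriched, so solvent cross peaks should be negligible.

The eventual compost samples will differ in containing minerals, humic material and polymers bound within walls. Those features may alter enhancement and linewidth, so intensities will not transfer directly. Chemical shifts should transfer much better, and they are the purpose of a clean reference. Freezing will broaden lines by trapping conformations, but the compost spectra will presumably be recorded cold too, so this does not argue for another preparation.

I would change nothing and prepare the sample as described. The planned microwave-on and microwave-off comparison and buildup measurement already provide the opportunity to notice an unexpectedly poor glass or inactive radical before the night is committed. I would then acquire with a recycle delay of about 1.3 times the buildup time. I am confident this will give usable reference spectra, although I cannot predict the exact enhancement.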